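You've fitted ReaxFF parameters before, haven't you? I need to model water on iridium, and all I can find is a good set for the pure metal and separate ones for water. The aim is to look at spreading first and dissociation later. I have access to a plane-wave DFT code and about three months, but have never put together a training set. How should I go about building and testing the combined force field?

I haven't fitted any myself, but I'd freeze both parent sets and fit only the Ir/O/H cross terms. Choose water parameters developed for ACKS2, since the usual EEM/QEq charge schemes can charge metal and water oppositely and exaggerate spreading. Check that their general parameters are compatible with the metal's, add ACKS2 terms for iridium, and retest both after merging.

- Spend month one on a few hundred dispersion-corrected DFT structures on four-layer Ir(111), covering adsorption sites, orientations, height scans, clusters and water layers. Include OH, O, H and dissociation paths now to avoid refitting later.
- In month two, fit with CMA-ES, starting from published platinum cross terms and weighting adsorption energies heavily. Hold back 20% for testing.
- In month three, run droplets, recompute odd configurations with DFT and refit. Aim for adsorption errors near 0.05 eV. Expect clean iridium to wet, which could hide a charging error, so check that the slab stays nearly neutral in a 100 ps pilot.

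If fitting stalls, a nonreactive potential can handle spreading, while a machine-learned one may suit dissociation better.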